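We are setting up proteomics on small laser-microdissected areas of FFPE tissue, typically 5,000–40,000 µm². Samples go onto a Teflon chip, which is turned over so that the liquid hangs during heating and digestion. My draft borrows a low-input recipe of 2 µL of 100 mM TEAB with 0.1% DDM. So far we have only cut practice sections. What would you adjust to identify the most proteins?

Remove the DDM altogether. It earns its place in plastic vessels by reducing adsorption, but your liquid touches only a small spot of Teflon, so there is probably little to save. In this format, expect the most identifications at zero and fewer as the dose climbs. Merely trimming the concentration is likely to leave some penalty.

Next, enlarge and dilute the droplet to 13 µL of 25 mM TEAB. An exposed droplet loses around 0.13 µL a minute, so 2 µL leaves almost no working time.

Invert over a prechilled 96-well plate, heat at 90 °C for 40 minutes with the block lid off, and cool for five. Add 2.5 µL of trypsin/Lys-C at 5–10 ng/µL and digest, still hanging, for an hour at 37 °C. Acidify with 1 µL of 10% formic acid, spin into conditioned C18 tips, and search without fixed alkylation.

This may not hold in every lab, as reports conflict. Use your practice sections to compare 0%, 0.02% and 0.1% DDM, with five or more matched areas each and separate searches.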